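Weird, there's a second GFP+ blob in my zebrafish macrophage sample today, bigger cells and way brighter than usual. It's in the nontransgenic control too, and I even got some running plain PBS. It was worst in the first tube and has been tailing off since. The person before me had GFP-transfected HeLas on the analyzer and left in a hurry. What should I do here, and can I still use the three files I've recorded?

That's almost certainly carryover of the previous user's HeLas. Big, bright cells that appear in plain PBS and fade with each tube are coming from the instrument.

Run 10% bleach or the facility's cleaning solution on high for five to ten minutes, then water for the same time. Record a fresh tube of PBS for a couple of minutes at your usual settings, and continue once that region is essentially empty. If it isn't, backflush or prime, repeat with the approved detergent, and ask the staff to check the probe and sample line. Tell them either way, since these may have been live human cells.

Your three files are probably usable if the blob separates cleanly from the macrophages. Use the contaminated PBS and nontransgenic control to locate it on scatter and GFP, apply the same exclusion gate to every file, and recalculate percentages from the remaining cells. Transfected HeLas span a wide range of brightness, so check that dim ones and debris aren't landing in your macrophage gate. If they are, don't trust those counts or intensities, especially from the first tube, and don't subtract a fixed background, because it was changing.

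If you have sample left, keep it on ice and rerun it after cleaning, ideally from an aliquot that never went on the probe.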